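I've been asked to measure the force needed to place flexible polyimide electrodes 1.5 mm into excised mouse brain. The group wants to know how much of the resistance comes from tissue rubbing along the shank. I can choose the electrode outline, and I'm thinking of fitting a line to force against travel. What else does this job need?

A fitted slope won't isolate rubbing. In shallow agarose insertions, blunt or thick polyimide tips can open conical cracks, going less deep with up to about tenfold more force, while sharp, thin ones cut straight at nearly level force. I can't assume that in brain, and labs disagree, so I need my own checks. I'll start with a 20° tip, 25.4 µm thick, image its track and record withdrawal. If cones show, I'll sharpen it. If withdrawal takes real pulling, or force rises without cones, I'll try lubrication and reimage.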